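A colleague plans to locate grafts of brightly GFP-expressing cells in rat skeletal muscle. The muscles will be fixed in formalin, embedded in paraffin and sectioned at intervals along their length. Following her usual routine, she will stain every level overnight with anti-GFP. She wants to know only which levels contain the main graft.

Fluorescent proteins can remain visible after formalin and paraffin when they are strongly expressed. This is known for TagGFP2 and mScarlet in vaccinia-infected mouse lung, although laboratories differ and some lose most or all of the signal. For muscle grafts, it is a reason to check before committing every level to an overnight stain.

She should take adjacent sections from a known graft and immunostain one. The other needs only dewaxing, rehydration and aqueous antifade mountant with DAPI. Heat retrieval should be omitted because it may quench what is left. Sham-injected muscle, prepared and imaged identically, makes a good negative because injured tissue can glow by itself. Objects that shine in both green and red are probably autofluorescent.

The deciding evidence is fluorescence that follows cell outlines, clearly exceeds the sham and matches the stained graft. If many cells are missed, her original routine stands. Otherwise, she should survey the levels directly and keep neighboring sections for staining wherever the graft looks dim or seems to end.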